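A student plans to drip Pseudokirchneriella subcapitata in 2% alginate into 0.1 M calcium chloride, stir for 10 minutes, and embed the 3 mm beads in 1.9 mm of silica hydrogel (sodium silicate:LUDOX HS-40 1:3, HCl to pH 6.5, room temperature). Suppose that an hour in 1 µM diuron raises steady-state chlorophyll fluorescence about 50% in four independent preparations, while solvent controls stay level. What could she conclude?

Let's first set diffusion against the clock. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, diuron needs about an hour to cross 1.9 mm, and longer to reach the bead centres. We probably haven't reached equilibrium. However, diuron acts at tens of nanomolar, so even a tenth of the applied 1 µM would substantially inhibit the outer cells.

Could it run out? If we assume ten million cells per mL of bead, we get very roughly 10 nM of photosystem II binding sites, far below the supply. The gel may adsorb some diuron, but that would weaken or delay the rise, and we already see a large one.

Could encapsulation stress raise fluorescence instead? Our solvent controls meet the same calcium, silicate and salt, and stay level. A diuron-dependent rise also requires working electron transport for the herbicide to block.

She can therefore conclude that the encapsulated algae remain photosynthetically active and reproducibly detect 1 µM diuron within an hour, as expected from photosystem II inhibition. The 50% belongs to this geometry and exposure time, and a detection limit would need a concentration series.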